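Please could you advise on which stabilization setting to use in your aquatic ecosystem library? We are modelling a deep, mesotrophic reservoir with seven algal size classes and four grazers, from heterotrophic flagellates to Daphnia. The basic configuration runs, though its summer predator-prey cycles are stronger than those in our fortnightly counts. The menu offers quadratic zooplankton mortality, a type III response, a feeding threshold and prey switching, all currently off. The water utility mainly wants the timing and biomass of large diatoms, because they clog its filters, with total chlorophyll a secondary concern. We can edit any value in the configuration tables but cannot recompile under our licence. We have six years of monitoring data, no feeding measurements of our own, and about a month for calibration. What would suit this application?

I would turn on quadratic zooplankton mortality and leave the other three off initially. It trims the summer grazer peaks that drive the cycles, while having little effect when grazers are sparse, so it should disturb spring diatom timing least. It also adds a coefficient you can constrain without feeding measurements.

First, sample the model on your monitoring dates and depths. Fortnightly counts can miss fast cycles, so some of the mismatch may disappear.

Apply the term to Daphnia first, extending it to smaller grazers only if they still oscillate. As a starting value, choose the coefficient so that it adds a loss of about 0.05 per day at typical summer biomass. For Daphnia at 0.1 mg C per litre, that means 0.5 litres per mg C per day. Test a quarter, half, double and four times that, lowering linear mortality to keep average losses similar. Make sure the clear-water phase survives if your reservoir has one.

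If small algae still crash and rebound, add a type III response, with an exponent of 1.5 to 2 if adjustable. It stabilizes strongly, but shelters sparse prey and can bring blooms forward. A feeding threshold gives a similar, more abrupt refuge and is mainly useful if algae fall far below observed minima. Either refuge, if shared by all grazers, may protect small algae at the diatoms' expense while chlorophyll still looks right. If that happens, try thresholds that rise with grazer size, if your tables allow. That approach is unproven in fresh water, so judge it against your diatom counts. I would leave switching off, because Daphnia filters fairly unselectively, and switching can flatten the very diatom peaks you need to predict.

Spend the first week on the baseline comparison, two weeks calibrating on four years, and the last testing on the other two. Score diatom onset, peak biomass and days above the utility's clogging level at intake depth, with chlorophyll secondary, and keep the weakest damping that works. If diatom errors remain, look at stratification timing, silica and sinking, which often matter more than grazing for large diatoms.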